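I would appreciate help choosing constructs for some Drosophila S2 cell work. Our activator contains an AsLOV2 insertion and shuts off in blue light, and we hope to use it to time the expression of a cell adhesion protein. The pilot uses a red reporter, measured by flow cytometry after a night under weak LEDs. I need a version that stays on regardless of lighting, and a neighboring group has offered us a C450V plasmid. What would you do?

I would build Q513L first, using full-length phototropin numbering. Losing Cys450 prevents the flavin adduct, but a night of weak light can still shift a strong switch's output tenfold or more. Q513L instead disrupts the relay to the Jα helix. It has not behaved uniformly across labs, so verify it in S2 cells. Give the mutant, parent and insert-free activator your real overnight exposure, with matched dark cultures, and subtract plain-cell autofluorescence. Keep Q513L if dark divided by light is about one and its output stays near the parent's dark level.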